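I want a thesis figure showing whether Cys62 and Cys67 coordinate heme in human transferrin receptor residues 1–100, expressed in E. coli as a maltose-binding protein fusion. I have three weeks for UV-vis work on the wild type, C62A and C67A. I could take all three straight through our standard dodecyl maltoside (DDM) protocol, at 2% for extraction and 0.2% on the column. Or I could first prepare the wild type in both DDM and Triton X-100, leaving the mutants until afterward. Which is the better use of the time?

Running everything through the standard protocol is the normal move, but here it could hide the site I want to map. With that DDM recipe, the wild type gives one band near 385 nm and a shoulder near 455 nm, probably because most of the heme loses one cysteine ligand while remaining bound. With the Triton recipe, it gives the two-thiolate split band near 370 and 450 nm, while C62A and C67A peak near 385 nm. In DDM my reference would already resemble a mutant. I'll take the second option.

First, I'll divide one batch of wild-type membranes and process the halves together. One gets 1% Triton to solubilize and 0.1% in later buffers. The other gets 2% DDM and then 0.2%. The Triton must be fresh and stored in the dark at 4 °C, because peroxides change heme spectra.

Second, I'll use amylose resin and elute with maltose. Imidazole displaces cysteine ligands and could wipe out the split in either half. I'll record each spectrum against its own buffer and compare band shapes.

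Third, if they differ, I'll repeat the purifications with an extra portion in 1% DDM followed by 0.1%. If both DDM levels differ from Triton, that points to detergent type. If only the higher one does, it points to concentration. A difference that fails to return points to the preparation. None of this establishes the coordination in native membranes, so my legend will refer to the purified fusion.

Then come the mutants. Should the wild-type spectra match after all, either recipe will serve. If, as I expect, only the Triton recipe reliably gives the split, I'll purify wild type, C62A and C67A side by side in 1% and then 0.1% Triton, and put both wild-type spectra in the figure.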